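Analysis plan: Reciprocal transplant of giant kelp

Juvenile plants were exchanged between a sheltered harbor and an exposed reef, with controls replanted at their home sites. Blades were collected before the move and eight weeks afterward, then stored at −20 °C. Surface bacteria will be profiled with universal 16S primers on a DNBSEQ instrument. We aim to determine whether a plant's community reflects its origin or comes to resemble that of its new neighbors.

Rationale. Our primers also amplify chloroplast DNA, whatever the platform. Swabs would damage the blade surface and collect that DNA, and discarding chloroplast reads afterward cannot restore lost bacterial depth. We will therefore separate bacterial cells from the thawed tissue before lysing them.

Recovery. We will cut 1.5–5 g of each blade into uniform pieces, avoiding the growth zone. Pieces will be covered in sterile phosphate-buffered saline with 1% BFR Peroxyvir, a biofilm remover containing detergents and enzymes, and shaken for two hours (25 °C, 180 rpm). A 15-minute spin at 300 × g will remove kelp debris. The supernatant will then be spun for 10 minutes at 10,000 × g and 4 °C to collect bacteria.

Extraction. QIAamp Fast DNA Stool is our first choice, because inhibitor removal outweighs yield in alginate-rich material. No extract will be rejected solely for low concentration. We will avoid bead-beating soil kits, which can increase chloroplast carryover.

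Pilot. Support for these choices is limited to a few species, so we will compare QIAamp with GeneJET Genomic on triplicate spare pieces. Detachment will be checked by SYTO9 staining before and after washing, if host fluorescence permits. Extracts will be amplified undiluted, at 1:10 and at 1:100, and repurified if dilution proves necessary. We will select the kit by bacterial read count, the proportion of taxa common to all replicates, and chloroplast fraction, f.

Sequencing. Depth per sample will be 40,000/(1 − f), to obtain 40,000 bacterial reads. We will provisionally allow about a tenth for chloroplasts and replace that figure with the pilot value. Every batch will mix treatments and include a sequenced reagent blank.

Inference. After removing organelle reads and screening for contaminants, we will model composition by origin, destination and time, accounting for repeated sampling of plants. Recovery methods alter taxon abundances, so one protocol will be used throughout, and we will not claim that it gives the true composition.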